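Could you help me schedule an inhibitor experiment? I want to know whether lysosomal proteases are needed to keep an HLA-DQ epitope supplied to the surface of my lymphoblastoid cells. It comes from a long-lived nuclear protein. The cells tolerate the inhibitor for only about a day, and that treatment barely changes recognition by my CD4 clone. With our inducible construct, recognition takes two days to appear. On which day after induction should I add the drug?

I would build the experiment around fully presenting cells. Induction adds a wait for protein to accumulate, so it is a poor guide to your dosing window. Meanwhile, existing surface complexes could be hiding the drug's effect. You can clear those first, even on class II.

Hold PBS-washed cells on ice for 20 minutes in pH 3.1 buffer (0.131 M citric acid, 0.066 M Na2HPO4). A quick dip may leave class II recognition intact. Neutralise in excess complete medium, wash repeatedly and reculture.

Run a drug-free pilot, fixing samples immediately and across the first day with 1% paraformaldehyde for 10 minutes, followed by 0.2 M glycine for 10 minutes and washing. Express subsaturating responses as (stripped − background)/(unstripped − background), using antigen-negative cells for background. Evidence for DQ is thin, so verify that this starts near zero and that the cells live.

If recovery is clear within a day, repeat with inhibitor or vehicle during that interval. Reduced recovery supports protease involvement, provided that treated cells remain viable and still present added peptide.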